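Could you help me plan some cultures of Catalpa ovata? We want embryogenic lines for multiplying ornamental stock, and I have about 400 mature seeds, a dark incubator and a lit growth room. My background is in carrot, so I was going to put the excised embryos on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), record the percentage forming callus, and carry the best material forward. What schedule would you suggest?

A callus percentage includes tissue that will die as well as tissue that can make embryos. In the related Catalpa bungei, mature embryos on a medium like yours tend to give brown callus that becomes necrotic. The productive tissue is green, compact callus raised with plenty of cytokinin. That knowledge comes from one genotype, so treat it as a starting point for C. ovata.

1. Prepare full-strength MS with 3% sucrose, 0.3% Phytagel and 0.2 mg/L naphthaleneacetic acid (NAA), at pH 5.6–5.8. Make versions with 1.0, 1.5 and 2.0 mg/L BA. Include your own recipe as a fourth, since 2,4-D works in many species.
2. Give each medium three replicates of about 27 whole embryos, in darkness at 25°C. When the cotyledons, hypocotyl and plumule emerge, separate them onto the same medium.
3. Count green, yellow and brown callus separately on day 20, and subculture every three weeks. Favor the medium with most green callus, settling close results by less browning.
4. Transfer green, compact callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Do not cut the NAA, or far less may turn yellow-green. Carry any healthy yellow callus along separately, as it may also be useful.
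5. Move yellow-green, compact tissue to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS should also serve. Leaving DKW is what matters, because it suits the previous stage but is unlikely to give embryogenic tissue.
6. Inspect after 20 days, and confirm that promising callus goes on to form embryos.
7. Multiply the three stage rates to estimate yield. Even in C. bungei, expect only a few embryogenic calli per hundred explants.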